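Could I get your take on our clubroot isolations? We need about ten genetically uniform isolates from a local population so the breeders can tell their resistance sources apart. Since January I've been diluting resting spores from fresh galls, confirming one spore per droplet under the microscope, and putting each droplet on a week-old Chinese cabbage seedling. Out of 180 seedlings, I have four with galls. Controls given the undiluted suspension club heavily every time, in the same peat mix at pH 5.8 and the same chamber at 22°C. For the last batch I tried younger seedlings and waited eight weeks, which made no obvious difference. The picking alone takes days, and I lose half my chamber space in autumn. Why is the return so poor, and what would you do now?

Four from 180 is about 2%, at the low end of normal for single spores. Many never germinate, and a lone zoospore rarely produces a gall. Your controls show that the conditions are fine, so I'd switch to single infected host cells. Each holds thousands of spores, probably dominated by one genotype, so most pots club and the isolates are usually nearly pure.

1. Secure your four first. Freeze part of each gall at −20°C and bulk the rest separately on Chinese cabbage.
2. Grow the population on susceptible canola, as other hosts are unproven for this. Harvest when spores are mature but before decay, about five weeks at 20°C.
3. Digest fresh, chopped galls in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature.
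4. Under an inverted microscope, pick about 20 sharply outlined, spore-filled cells without leaks or internal boundaries. Pass each through water drops until no free spores remain.
5. Vortex each gently with small beads in 100 µL of water for about 12 minutes and apply to three six-day-old canola seedlings in one pot. Prevent shared drainage, include uninoculated plants and wash every root at five weeks.
6. Check every isolate, since some stay mixed. Sequence to 40× alongside the parent, retaining minor alleles at 5% or more, and reisolate if over about 1% of SNPs are mixed.
7. Type the isolates on the breeders' resistance sources, since ten random ones may include repeats of a pathotype. Starting from galls formed on those sources improves your chance of useful differences.

The method isn't widely tested, so keep single spores as a fallback. Lifting them on agarose plugs can be quicker, and 400 seedlings in small cells should give around nine isolates. Alternatively, dilute until about one plant in ten clubs, then check purity as above.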